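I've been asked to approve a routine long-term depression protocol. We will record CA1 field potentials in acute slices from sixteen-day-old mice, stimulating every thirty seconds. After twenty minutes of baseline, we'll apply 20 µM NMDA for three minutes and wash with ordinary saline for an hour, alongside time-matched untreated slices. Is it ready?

Rundown could imitate depression, but the untreated slices will reveal it.

What makes me pause is leaving dilution to terminate a response that can sustain itself, since traces of a drug may keep susceptible cells active. When individual neurons are followed in young adult slices, some stay irreversibly depolarized after this treatment, probably because residual NMDA acts on receptors relieved of magnesium block. There I would finish with the antagonist APV.

However, these are field recordings from juvenile slices, a preparation in which plain washout has worked. The adult observation gives me no reason to alter an established method.

I'll approve it as written, with three minutes of NMDA, an hour of saline, and a comparison of baseline-normalized slopes against the untreated slices.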